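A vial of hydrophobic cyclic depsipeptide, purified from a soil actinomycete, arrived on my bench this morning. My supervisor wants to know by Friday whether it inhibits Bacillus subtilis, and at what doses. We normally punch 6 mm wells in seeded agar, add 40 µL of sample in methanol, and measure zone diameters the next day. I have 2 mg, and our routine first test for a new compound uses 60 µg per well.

If I ran only the routine well and saw nothing, I might discard a real antibiotic. Compounds like this can inhibit well at a few micrograms and show no zone at tens of micrograms, even though limited solubility would predict a leveling off. Nobody knows why, and there is too little evidence to say how often, so my plates will have to decide.

Tonight I'll load 0.04, 0.4, 4, 40 and 100 µg, always in 40 µL. That covers 0.001 to 2.5 mg/mL. One more well gets plain methanol.

Tomorrow I'll halve and double outward from whichever dose performs best, looking for both edges of activity and leaving room for the biggest pilot zone plus a margin. Any blank at the heavy end gets repeated on the same plate as a working dilution of the same stock, which checks the material and the lawn together.

Friday's answer will show all the measurements, blanks too, and name the smallest effective, best and largest effective doses. If the zones fall away, I won't draw a plateau through them.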